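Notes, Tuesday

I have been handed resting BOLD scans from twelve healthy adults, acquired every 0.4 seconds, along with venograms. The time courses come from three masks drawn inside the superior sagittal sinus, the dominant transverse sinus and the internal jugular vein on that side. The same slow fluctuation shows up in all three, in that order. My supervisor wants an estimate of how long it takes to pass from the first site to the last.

All three masks lie inside large veins along one drainage route. That settles my approach. I would hesitate if I were comparing patches of cortex, where a lag of about a second most likely reflects different local hemodynamic response times. Reports on that are mixed, and I would check it with a synchronous stimulus. But these masks contain no responding cortex. Oxygenation changes are carried downstream in the blood, so the usual transit reading applies.

I will confirm the masks against the venograms, correct slice timing, and check for cardiac aliasing. Then I will filter to 0.01–0.1 Hz, upsample to 0.2 seconds, and find the shift that maximizes each downstream signal's correlation with the sagittal signal. I will keep only peaks that beat an autocorrelation-adjusted null and widen the search if any fall at its edge.

As a check, the two segment delays should roughly add up to the end-to-end delay. I will report that delay as approximate venous transit time, noting that tributaries mix in blood along the way.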